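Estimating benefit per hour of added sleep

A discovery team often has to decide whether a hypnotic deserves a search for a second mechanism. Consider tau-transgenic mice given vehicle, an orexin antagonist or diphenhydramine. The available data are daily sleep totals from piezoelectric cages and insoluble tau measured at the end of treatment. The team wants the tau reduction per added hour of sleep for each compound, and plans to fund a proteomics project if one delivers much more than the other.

The ratio depends heavily on its denominator, so establish the true sleep gain before dividing. Piezo cages treat stillness with regular breathing as sleep. A sedated, wakeful mouse can satisfy both criteria, particularly after an antihistamine. If half of a compound's apparent gain is false, its benefit per hour is understated by half, and its competitor seems to have an extra action. Vehicle subtraction and larger groups leave this error intact because the drug itself causes it.

Begin by recording EEG/EMG and piezo signals together in a subset under all three treatments, using the original doses and dosing time. If animals receive the treatments in turn, balance the order and allow washout. Score wake, NREM and REM hour by hour, and summarize the light and dark phases separately.

For each treatment and phase, calculate:

Bias = piezo sleep − EEG sleep.

True gain = piezo gain − (drug bias − vehicle bias).

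Add the two phases to obtain daily hours gained. Next, compare the compounds directly on EEG total and NREM sleep. Regard them as matched only if the confidence intervals exclude differences that are substantial beside the gain.

Now divide each compound's tau reduction relative to vehicle by its true gain, carrying through the uncertainty in both. If the gain cannot be distinguished from zero, the ratio is unstable, and the two quantities should be reported separately. Benefit need not be proportional to sleep, so unequal gains call for adjusting doses by EEG and measuring tau again.

A tau difference that survives a confirmed match strengthens the case for proteomics, although sleep depth could still explain it. Until then, more real sleep remains a possible explanation. Evidence on the size of piezo bias is limited and provides no transferable correction factor, so measure it for the compounds at hand.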